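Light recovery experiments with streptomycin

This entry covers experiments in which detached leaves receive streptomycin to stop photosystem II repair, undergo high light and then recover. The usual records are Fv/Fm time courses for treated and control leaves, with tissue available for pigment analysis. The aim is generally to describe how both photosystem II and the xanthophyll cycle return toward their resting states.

1. Plan pigment measurements for both groups, even if Fv/Fm agrees. This matters most, because streptomycin can slow epoxidation without adding visible photoinhibition. The epoxidase's nuclear gene does not protect it from indirect effects.
2. Infiltrate dark-adapted leaves for one hour with 3 mM streptomycin or water. Only the water group shows the normal rate.
3. After exposure, provide 10–20 µmol photons m⁻² s⁻¹, because full epoxidase activity requires light.
4. Sample before and immediately after exposure, then through four hours of recovery (16 after severe stress). Darken for five minutes, record Fv/Fm and freeze that tissue, so the readings are paired.
5. Determine violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC. Compare 100 × (Z + 0.5A)/(V + A + Z) over time, since a slower drop from a similar maximum signals reduced epoxidation.
6. Replicate sufficiently to distinguish about ten percentage points. The mild-stress effect is small and not widely confirmed.
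7. Confirm that the drug prevents Fv/Fm recovery after severe stress, as poor uptake could hide an effect.
8. Immunoblot total leaf extracts before claiming epoxidase degradation, which is known only under severe, cold stress. Describe any link to blocked repair as a hypothesis.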